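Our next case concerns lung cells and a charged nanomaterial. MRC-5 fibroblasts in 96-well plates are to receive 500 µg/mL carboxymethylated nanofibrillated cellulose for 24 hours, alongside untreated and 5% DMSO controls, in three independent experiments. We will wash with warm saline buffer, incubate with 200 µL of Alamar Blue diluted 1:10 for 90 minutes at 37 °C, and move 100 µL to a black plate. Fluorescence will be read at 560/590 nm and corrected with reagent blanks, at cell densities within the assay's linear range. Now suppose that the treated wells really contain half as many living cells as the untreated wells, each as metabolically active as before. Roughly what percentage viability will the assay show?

Let's start with what makes the signal. Living cells reduce resazurin to fluorescent resorufin, and we are within the linear range. Half as many cells, each equally active, should therefore make half as much product in 90 minutes. If untreated wells give 1,000 units above the blank, treated wells should give 500.

Now we ask whether leftover fibrils or medium could shift that, since a reagent blank would miss anything peculiar to treated wells. To turn 50% into 60%, residue would have to make as much resorufin as a fifth of the surviving cells. We start with roughly 50 to 100 µg of cellulose per well, depending on dosing volume, and wash much of it away. Some may cling, but carboxymethylated cellulose has few reducing ends and is a poor reductant at neutral pH and 37 °C. Any medium left after washing is heavily diluted and similar across the groups.

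Could the residue hide signal instead? To bring 50% down to 40%, it would need to remove a fifth of the fluorescence. The fibrils are negatively charged, as are resazurin and resorufin predominantly at this pH, so strong adsorption is unlikely. A thin, watery fibril layer would barely delay such small molecules over 90 minutes. Cellulose also has no appreciable absorbance at 560 or 590 nm, and transferring the supernatant leaves attached material behind, so scattering should be slight.

We should therefore expect about 50% viability relative to untreated wells after blank subtraction. The wash and transfer make this a reasonable assay for this material, and the reading should reflect the real halving of living cells.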